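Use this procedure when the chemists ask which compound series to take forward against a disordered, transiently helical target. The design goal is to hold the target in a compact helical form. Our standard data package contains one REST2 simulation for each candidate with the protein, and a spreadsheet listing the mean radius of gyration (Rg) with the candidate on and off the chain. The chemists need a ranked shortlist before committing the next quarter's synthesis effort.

Every baseline in the spreadsheet comes from a box that contains a candidate. Such "off" frames can be around 1 Å more expanded than the protein simulated alone, even when the run looks converged. The offset may also vary by candidate, so ranking the on–off gaps could reward baseline errors.

1. Run a protein-only (apo) simulation before ranking anything. Match the force field, box and temperature ladder, and use a comparable length. One run can serve all candidates that share those settings. Without it, their effects remain undetermined.

2. In each unscaled replica, mark frames as bound when any protein and ligand heavy atoms are within 6 Å. A common definition keeps candidates comparable.

3. Tabulate Rg(bound) − Rg(apo), combining blocking errors in quadrature. A value within error means no detectable size change. Also compare all frames with apo to obtain the net effect at the simulated concentration.

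4. Tabulate Rg(unbound) − Rg(apo). Where this approaches the spreadsheet gap, discard that gap as evidence of compaction. Capture of compact conformations by the ligand is only a proposed cause, and the offset's size and sign are uncertain, so use independent repeats to see whether it persists.

5. Compute the helical content Sα = Σ(1 − x⁸)/(1 − x¹²) over six-residue windows, with x equal to the RMSD from an ideal helix divided by 0.8 Å. Plot F = −RT ln P(Rg, Sα) for apo and each bound ensemble. A useful candidate may enrich compact helices while leaving mean Rg untouched.

6. Set the Sα threshold just above the main apo minimum and the Rg threshold around the compact basin. Rank candidates by their gain over apo in this state's population, since that is the design goal.

7. Vary both thresholds, and treat candidates as tied if their order flips or their differences fall within error. Label the shortlist as a force-field prediction that needs experimental confirmation.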